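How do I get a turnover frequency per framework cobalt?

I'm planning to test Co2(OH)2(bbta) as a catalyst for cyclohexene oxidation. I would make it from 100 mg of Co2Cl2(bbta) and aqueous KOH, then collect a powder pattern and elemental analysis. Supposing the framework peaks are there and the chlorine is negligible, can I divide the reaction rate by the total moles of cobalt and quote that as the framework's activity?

Best answer: Dividing by total cobalt is standard, but it assumes that all the cobalt belongs to the framework. KOH exchange can leave significant Co(OH)2 even with those readings, distorting your denominator and possibly your rate. Only limited diffraction data show this, and reports from different labs conflict, so examine your catalyst.

Make it with three day-long, room-temperature soaks in 100 mL portions of fresh 1 M aqueous ammonia, then wash out the base with water. Expect little or no Co(OH)2 by powder diffraction, and once its reflections prove absent, normalize to total cobalt.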